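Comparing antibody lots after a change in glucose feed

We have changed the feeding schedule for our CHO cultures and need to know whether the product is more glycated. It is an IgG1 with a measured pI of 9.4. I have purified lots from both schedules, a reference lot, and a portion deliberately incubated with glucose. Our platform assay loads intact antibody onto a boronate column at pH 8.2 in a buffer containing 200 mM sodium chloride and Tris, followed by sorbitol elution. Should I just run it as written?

Yes, run the platform assay. Generous loading salt is a concern for intact acidic proteins, which are strongly negative at the running pH. For them it can increase nonspecific retention, perhaps by masking repulsion from the ligand, and a plain 100 mM ammonium acetate buffer is a better starting point. Your antibody's pI is more than a unit above the loading pH, so it carries a net positive charge and that reasoning does not apply. Salt limits its electrostatic sticking, while Tris can shield the ligand from weak, unwanted interactions. Removing them could make your separation worse.

Here is how I would do the comparison.

1. Exchange every sample into the platform loading buffer, taking particular care to clear free glucose from the incubated portion. Match the protein concentrations.
2. Equilibrate at the specified flow and temperature, and inject buffer to obtain a baseline.
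3. Run the reference and the incubated portion. The reference should meet your usual suitability limits, and the incubated portion should show clearly greater retention.
4. Inject the production lots in replicate, alternating between schedules so that drift does not resemble a feed effect. Use the prescribed sorbitol step, cleaning and re-equilibration each time.
5. If this antibody is new to the assay, verify once that stronger sorbitol recovers no additional material.
6. Correct the 280 nm traces for the baseline, and express the retained area as a percentage of retained plus unretained area. Include the reference result in your report.
7. Judge the difference between schedules against the variation among lots made on the same schedule. Repeat injections tell you only about the assay's precision.

If the difference would affect a process decision, confirm it by mass spectrometry after removing the N-glycans. Otherwise, an extra galactose on a glycan looks just like the 162 Da added by glycation.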